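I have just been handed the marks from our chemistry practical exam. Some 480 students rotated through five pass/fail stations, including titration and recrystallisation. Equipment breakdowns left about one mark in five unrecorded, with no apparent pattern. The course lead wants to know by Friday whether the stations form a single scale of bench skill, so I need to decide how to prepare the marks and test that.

A rushed report could blame the stations for misfit I had manufactured. If I award whichever mark is likelier given student and station, every probable pass becomes certain. That distortion survives refitting, so Q1 would frequently reject even a true Rasch model, however random the breakdowns.

I'll run marginal maximum likelihood on recorded marks alone, which keeps false alarms much closer to nominal. If I need replacements, I'll draw passes with probability 1/(1 + exp(station difficulty − student skill)). Exact error rates for this exam are unknown, so I'll check by simulating marks with matching gaps.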